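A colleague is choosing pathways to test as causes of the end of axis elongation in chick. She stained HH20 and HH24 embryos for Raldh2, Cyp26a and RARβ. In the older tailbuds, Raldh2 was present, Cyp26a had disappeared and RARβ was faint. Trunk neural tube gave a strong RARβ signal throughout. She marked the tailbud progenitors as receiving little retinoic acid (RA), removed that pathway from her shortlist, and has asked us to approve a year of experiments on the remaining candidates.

The older tailbuds have the enzyme that makes RA and have lost the one that destroys it, yet their target gene is barely on. That mismatch should hold up the shortlist. The late chick tailbud does release RA, and RARβ underreports the response there. Her trunk signal verifies the probe without showing that the gene is sensitive in progenitors.

She should remap with Crabp2 before discarding the pathway. Its response elements are DR1/DR2, whereas those of RARβ are DR5, although it is unproven that this causes their different behaviour.

1. Verify that the template is Crabp2 and not Crabp1. Transcribe an antisense probe covering the coding region, about 414 bases, plus short flanks.
2. Hybridise an HH19-26 series, with siblings stained for her three existing probes.
3. Section transversely and in medial and lateral sagittal planes. Record mesoderm progenitors, the neural part of the chordoneural hinge and its notochord part separately.
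4. Look for staining in mesoderm progenitors but not the hinge at HH19-22. It should reach the neural hinge and most medial progenitors by HH24, and a few distal notochord cells by HH26.
5. Grow matched HH19-22 tailbud explants for 24 hours in vehicle, 5 µM RAR and RXR antagonists, 1-10 µM disulfiram or 100 nM all-trans RA. Develop their Crabp2 stains side by side.

The decision rests mainly on the inhibitors. Antagonists should weaken staining in roughly three quarters of specimens, and disulfiram should also lower it. Added RA should strengthen it, but that alone cannot show that normal expression needs RA. The evidence for this readout is qualitative and based on few specimens, which makes her own controls worthwhile.

If progenitor staining depends on RA, the pathway goes back on the shortlist. Whether it actually helps to stop elongation will then need a functional test that measures axis growth.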